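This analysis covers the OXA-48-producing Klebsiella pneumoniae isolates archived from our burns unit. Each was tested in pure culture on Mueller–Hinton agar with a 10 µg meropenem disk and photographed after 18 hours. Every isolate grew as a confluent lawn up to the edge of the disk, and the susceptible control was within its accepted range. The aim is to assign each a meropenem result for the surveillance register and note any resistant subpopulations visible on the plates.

The 18-hour readings will be treated as final. Reincubation to 40 hours is needed when an OXA-48-like producer leaves a clear overnight zone in which slow colonies might still emerge. These isolates have no zone, so there is nowhere for such colonies to appear. We will record each diameter as 6 mm, the width of the disk, and report the isolate as resistant. The subpopulation field will read "not assessable, no zone". Incubation time and carbapenemase status will be entered separately, and no second reading will be scheduled.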